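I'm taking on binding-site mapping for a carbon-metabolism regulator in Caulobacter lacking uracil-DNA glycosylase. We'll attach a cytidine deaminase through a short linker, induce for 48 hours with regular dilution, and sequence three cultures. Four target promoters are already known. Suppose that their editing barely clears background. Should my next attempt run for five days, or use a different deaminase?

Either way, I'd be judging a potentially costly alteration from descendants many divisions later. Populations tend to fill up with their least impaired members. A much-propagated yeast deletion strain can survive drug stress that kills a newly made equivalent, probably because compensating mutations have spread through the stock.

My 48-hour culture could be similarly unrepresentative. If heavily edited cells divide slowly, even their harmless edits will dwindle with them. I might discard a good enzyme, and five days might leave still less signal.

Heritable edits needn't keep accumulating in a culture. With a Pseudomonas fusion they can reach a maximum around 24 hours and then decline under continued induction, probably by selection. Whether Caulobacter does this, and when, I'll have to find out.

So I'd first keep the construct and restart from uninduced stock, diluting fivefold into inducer every 12 hours. I'd save pellets at 12, 24, 36, 48 and 72 hours, score each known promoter's most edited base by Sanger sequencing, and send the highest-scoring time point for genome sequencing.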